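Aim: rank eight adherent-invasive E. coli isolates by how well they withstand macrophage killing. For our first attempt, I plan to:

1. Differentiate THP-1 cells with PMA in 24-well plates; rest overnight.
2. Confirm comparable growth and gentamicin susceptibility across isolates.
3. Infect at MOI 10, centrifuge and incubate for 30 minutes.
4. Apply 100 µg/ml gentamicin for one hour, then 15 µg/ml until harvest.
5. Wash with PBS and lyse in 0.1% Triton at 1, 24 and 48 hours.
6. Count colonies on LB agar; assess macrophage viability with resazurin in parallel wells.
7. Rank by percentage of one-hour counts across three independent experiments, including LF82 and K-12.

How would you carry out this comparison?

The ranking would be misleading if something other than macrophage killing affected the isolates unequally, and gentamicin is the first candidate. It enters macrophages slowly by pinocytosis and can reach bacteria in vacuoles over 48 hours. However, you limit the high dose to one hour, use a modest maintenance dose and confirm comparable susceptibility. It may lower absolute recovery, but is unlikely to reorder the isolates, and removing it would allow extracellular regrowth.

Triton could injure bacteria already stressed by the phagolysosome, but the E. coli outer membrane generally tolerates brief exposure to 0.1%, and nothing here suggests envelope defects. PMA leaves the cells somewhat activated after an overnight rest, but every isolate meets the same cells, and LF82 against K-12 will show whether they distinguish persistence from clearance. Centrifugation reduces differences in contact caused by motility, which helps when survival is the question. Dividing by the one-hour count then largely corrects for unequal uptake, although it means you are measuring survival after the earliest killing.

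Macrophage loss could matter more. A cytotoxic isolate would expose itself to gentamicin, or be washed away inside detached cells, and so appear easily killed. How many macrophages would have to be affected to distort the count? Possibly very few, if the cells that give way are those carrying the most bacteria. Resazurin could then look normal while live bacteria steadily pass into the antibiotic. Your lysates cannot distinguish that exit from killing, and nothing ensures that eight isolates exit equally often. One that survives well but leaves readily could finish last.

I would measure release directly, in a window short enough to limit regrowth. At 22 and 46 hours, wash the wells due for harvest twice, plate the final wash and switch to antibiotic-free medium. Two hours later, plate all the supernatant and the matching lysate separately. Check by timed plating of macrophage-free supernatant that each isolate does not multiply in that interval, and shorten it if any does. Rank by intracellular retention, report release alongside, and withhold the label of poor survivor wherever release is high.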